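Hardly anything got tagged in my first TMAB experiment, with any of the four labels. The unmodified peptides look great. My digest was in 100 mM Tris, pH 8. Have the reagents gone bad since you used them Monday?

The Tris is almost certainly the cause, and the reagents are probably fine. TMAB labels are NHS esters that react with primary amines, and 100 mM Tris vastly outnumbers the amines on your peptides. That explains all four failing together.

You can relabel leftover digest, or the failed samples if you haven't pooled them:

1. Acidify, desalt on C18 with thorough washing, and dry the peptides.
2. Redissolve in 0.2 to 0.4 M sodium phosphate at pH 8.5 to 9.5. Avoid ammonium bicarbonate, which also competes.
3. Warm the labels to room temperature before opening, and dissolve them in dry DMSO just before use.
4. Add label in several portions about ten minutes apart, restoring the pH with NaOH each time because the reaction releases acid. Leave for another hour.
5. Quench with excess glycine before pooling, treat with hydroxylamine to remove labels from tyrosines, and desalt.

Try a small aliquot first and search with TMAB as a variable modification on lysines and N-termini, looking for over 95% labeling. If it's still poor, test a clean standard peptide in phosphate. Failure there at the right pH would point to hydrolyzed reagent and justify a fresh batch. Next time, digest in phosphate or HEPES and you can skip the extra cleanup.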